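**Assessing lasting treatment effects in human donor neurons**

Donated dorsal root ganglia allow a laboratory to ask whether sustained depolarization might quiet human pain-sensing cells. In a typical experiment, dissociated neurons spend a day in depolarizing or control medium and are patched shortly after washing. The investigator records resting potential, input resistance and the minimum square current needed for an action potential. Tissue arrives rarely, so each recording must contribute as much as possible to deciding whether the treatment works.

A neuron's ability to fire once says little about its response to gradual or sustained input. Sharp current onsets can recruit sodium channels before they inactivate, masking a reduced supply. Slowly rising current is thought to remove that advantage, so each neuron should be tested with both waveforms.

Hold the cell at −60 mV and inject ramps of a constant 1 s duration. Enlarge the peak in 100 pA increments until the cell fires consistently, stopping at 10 nA. Verify beforehand that most untreated cells respond within this range. Next, determine rheobase with 1 s steps, and tally spikes at that current and at double, triple and quadruple its value.

Base the conclusion on ramp rheobase and the percentage of ramp responders. A neuron that fires exclusively to steps is a valid observation, censored at 10 nA, and omitting it makes the treatment look weaker. Analyze responders alone only as a secondary comparison.

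In human cells, evidence for increased ramp rheobase is firmer than evidence for fewer responders. Report both, and check their consistency across donors.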